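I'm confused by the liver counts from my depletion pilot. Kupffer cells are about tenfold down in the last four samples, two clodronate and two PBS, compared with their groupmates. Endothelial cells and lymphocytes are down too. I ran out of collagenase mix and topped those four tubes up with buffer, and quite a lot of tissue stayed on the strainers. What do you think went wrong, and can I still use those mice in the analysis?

Those four livers were almost certainly underdigested by the diluted collagenase. The loss spans both treatments and several cell types, and your missing cells stayed on the strainers.

1. Exclude all four from the flow counts and record why. Percentages won't rescue them, because poor digestion releases cell types unevenly.
2. Keep the mice for other readouts. If you saved intact liver, stain sections for CLEC4F or F4/80 to measure depletion. Otherwise, use the properly digested samples and repeat if too few remain.
3. Next time, make 20% extra mix, alternate treatment groups during processing, and report cells per gram. If you run short, digest a smaller weighed piece at full enzyme strength.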